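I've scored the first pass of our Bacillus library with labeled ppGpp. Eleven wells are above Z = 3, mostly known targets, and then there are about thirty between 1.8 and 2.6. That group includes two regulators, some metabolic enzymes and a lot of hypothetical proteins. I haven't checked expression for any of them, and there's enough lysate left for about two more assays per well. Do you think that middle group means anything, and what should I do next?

That group probably contains a few real binders among a good deal of noise. With normally distributed scores, about 3% of wells fall between 1.8 and 2.6 by chance, or roughly thirty per thousand screened, so the count alone isn't evidence. Still, your known targets show that the screen works, and weak or poorly expressed binders would land in this range.

Assuming your first pass had no competitor, I'd spend one remaining assay rescreening the whole library with 100 µM cold GTP. Suppressing signal from GTP-binding proteins can lift selective binders above the cutoff, including ones outside your thirty. The gain is uncertain, so first check on spare control lysates that GTP lowers background while sparing a selective binder.

Score each plate and pass separately using its median and median absolute deviation, excluding controls, and inspect the images for bad spots and row or edge effects. Check raw fractions too, since a narrower spread alone raises Z. Advance wells above about 2.5 in either pass, as many real targets also bind GTP and will drop out with it. Use the last aliquot to repeat these and your thirty.

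Regrow the survivors for three independent lysates, confirm the inserts, and check soluble expression on a gel. Test with and without 100 to 500 µM cold ppGpp, randomizing positions and including your eleven hits and several empty-vector wells. Look for binding that repeats and a drop with competitor larger than in empty vector, since host proteins also bind ppGpp. Then purify the best for Kd measurements.

I wouldn't discard the hypotheticals on annotation. Give the two regulators and any GTPases or purine enzymes a fresh prep even if they fail, because a weak signal from barely expressed protein can hide a good binder.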